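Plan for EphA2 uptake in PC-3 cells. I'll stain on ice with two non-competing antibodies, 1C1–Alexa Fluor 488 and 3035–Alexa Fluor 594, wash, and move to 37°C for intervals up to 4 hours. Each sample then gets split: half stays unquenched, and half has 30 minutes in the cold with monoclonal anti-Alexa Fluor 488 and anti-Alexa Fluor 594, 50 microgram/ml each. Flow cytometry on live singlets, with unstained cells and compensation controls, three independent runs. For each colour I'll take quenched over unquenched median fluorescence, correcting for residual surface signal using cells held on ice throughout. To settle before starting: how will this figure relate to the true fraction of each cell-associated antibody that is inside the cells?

The measurement relies on each quencher reaching only surface dye, and on the dye being similarly bright inside and outside. IgG won't enter live cells appreciably in the cold, your live gate removes leaky ones, and 50 µg/ml is about 330 nM, a large excess over surface label at ordinary cell densities.

One concern is that a quencher might recognize the other dye, since both are rhodamine derivatives. Their structures differ substantially, however, and these are monoclonals. More importantly, you add both together and want both surface signals quenched. Any cross-reaction would still be confined to the surface and included in your ice control, so it should not distort the result.

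The labels could also change brightness after uptake. Both are insensitive to endosomal pH and tend to remain in cells after proteolysis. Degradation can relieve self-quenching on heavily labelled IgG, or reduce energy transfer between dyes on the same receptor, while some fragments may escape. With moderate labelling these effects should be modest: even a 20% brightness gain inside turns a true 50% into only about 55%. Late readings will include retained fragments as well as intact antibody.

Finally, 1C1 is an agonist, so it can carry 3035 inward on shared receptors. That is real internalization and is correctly counted, although 3035 alone may be taken up more slowly.

Your corrected figure should therefore closely approximate the true internal fraction for each antibody. Subtract unstained background, let R be quenched over unquenched fluorescence and R0 the same ratio for cells kept on ice, and calculate (R − R0)/(1 − R0) for each colour. Give the unquenched half the same 30 minutes in the cold. Antibody that has dissociated drops out of both terms, which is appropriate for the cell-associated fraction you want.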